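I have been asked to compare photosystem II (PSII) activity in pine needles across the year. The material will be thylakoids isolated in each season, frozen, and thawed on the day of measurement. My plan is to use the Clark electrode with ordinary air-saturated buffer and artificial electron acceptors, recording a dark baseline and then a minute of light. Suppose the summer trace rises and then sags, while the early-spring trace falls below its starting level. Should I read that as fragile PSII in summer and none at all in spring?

I can't read it that way. The electrode gives me oxygen produced minus oxygen consumed, and freeze-thawed pine thylakoids can consume oxygen in the light even with acceptors present. That uptake is stronger in early spring, so working PSII can sit beneath a falling trace. My dark baseline is no help, because the uptake is driven by light.

I don't know what consumes the oxygen. It may be flavodiiron proteins or Mehler chemistry, and oxygen-dependent PSII damage may add to the summer sag. Removing oxygen helps in each case, so what I need most is to start every sample at zero oxygen.

1. I will fill the chamber with 500 µL of thylakoid storage buffer containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, at 10–12 °C.
2. I will bubble nitrogen until the oxygen signal reaches zero.
3. I will add thylakoids containing 50 µg of chlorophyll. They bring oxygen in with them, and bubbling for another 8–10 seconds, until the signal is back at zero, is a workable way to clear it.
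4. I will stop the gas, seal the chamber and illuminate for 60 seconds at 800 µmol photons m⁻² s⁻¹.
5. I will report the yield as net oxygen, since newly evolved oxygen could feed the uptake again. If a rate is wanted, I will check for bending and first try a drift-corrected slope from an early linear stretch.

In Scots pine, this turns the summer downturn into a late plateau and restores slow net evolution in early spring. If my trees are another pine, I will also run a few air aliquots alongside to check the benefit.

It is tempting to repeat only the negative samples, but then season and assay conditions would change together. Purging takes only minutes. I will draw no conclusion about PSII from the air traces, and I will purge every sample, summer included.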